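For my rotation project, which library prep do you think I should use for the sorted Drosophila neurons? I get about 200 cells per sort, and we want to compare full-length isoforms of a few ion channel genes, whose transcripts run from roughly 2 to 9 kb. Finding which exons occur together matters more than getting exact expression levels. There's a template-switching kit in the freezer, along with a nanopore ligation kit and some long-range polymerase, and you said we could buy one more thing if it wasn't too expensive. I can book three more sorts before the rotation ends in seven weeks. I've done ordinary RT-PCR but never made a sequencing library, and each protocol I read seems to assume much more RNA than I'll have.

I'd make cDNA with the template-switching kit, amplify each channel with gene-specific primers, and use the nanopore ligation kit. Whole-transcriptome sequencing would yield few full-length channel reads. Spend your purchase on barcoded primers, assuming you have a flow cell and the ligation kit's companion enzymes.

Use the first two weeks to practise on head RNA diluted to about 100 pg. Put primers in the outermost shared exons, remembering that you'll miss isoforms with other ends.

Sort directly into the kit's lysis buffer with RNase inhibitor and skip extraction. Reverse transcribe with oligo-dT, preamplify for about 14 to 16 cycles with long extensions, and clean with 0.6x beads. Then amplify each gene separately with the long-range polymerase for 20 to 25 cycles, allowing a minute per kb. Clean again, pool equimolar amounts, and take about 100 to 200 fmol into the ligation protocol.

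Use the fewest cycles that work, because overcycling favours short isoforms and creates chimeras that look like new exon combinations. Run one sort through first, keep the others as replicates, and trust combinations seen in independent sorts.

If yield is low or primer dimers take over, try the gene-specific PCR in ten-cycle rounds, cleaning with 1.0x beads and moving a third into fresh mix each time. Removing dimers and renewing reagents may keep long products amplifying, but check this on your practice cDNA.

If the 9 kb transcript fails in practice runs, use gene-specific reverse transcription and nested PCR without preamplification. Failing that, amplify just the span from the first to the last variable exon.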